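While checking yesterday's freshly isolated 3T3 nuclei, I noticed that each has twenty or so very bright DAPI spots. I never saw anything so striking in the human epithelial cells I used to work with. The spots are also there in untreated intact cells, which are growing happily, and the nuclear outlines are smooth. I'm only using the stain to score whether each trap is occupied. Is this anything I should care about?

No, those are chromocentres, and they are normal in mouse cells such as 3T3. Mouse chromosomes carry large blocks of AT-rich satellite DNA beside their centromeres, which cluster into compact foci. DAPI prefers AT-rich DNA, so they stand out brightly, and twenty or so is typical. Human nuclei generally stain more evenly, which is why you haven't seen this before.

They won't affect scoring by eye. If you score automatically, two things will stop the software counting spots as separate nuclei:

1. Draw one region per trap and use its mean or total intensity, setting the threshold against empty traps.
2. If you need outlines, blur by about 1 to 2 µm first and threshold on the dimmer body of the nucleus.

There is no need to change your isolation or staining.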